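How can an animal lose its glia and look nearly normal? I've been reading that flatworms depleted of these neural support cells avoid light well when rested, but struggle after sustained shaking under a lamp, possibly because waste goes uncleared. A gentle test evidently says little about functions used under load.

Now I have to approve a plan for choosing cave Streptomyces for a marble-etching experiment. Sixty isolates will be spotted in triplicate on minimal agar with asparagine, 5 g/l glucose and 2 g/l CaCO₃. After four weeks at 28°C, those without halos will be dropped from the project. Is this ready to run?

We would be judging under easy conditions only, where capacities that belong to hard times may never show. The fed colony is my rested worm, and withholding sugar is the nearest thing to the shaker. As written, the plan could discard most of our useful strains.

The match is loose, because a brief challenge reveals the worms' defect, whereas I need a different medium throughout. The base matters as well. Glucose suppresses dissolution by many cave Streptomyces on minimal agar, for no known reason, but promotes it on dilute nutrient agar.

I'll approve it with one change. The primary plate will be the same minimal agar, with 2 g/l CaCO₃ and no added sugar. The glucose version stays, for the few strains that may need it. Both get four weeks beside uninoculated controls, and any isolate clearing either goes on to the marble.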